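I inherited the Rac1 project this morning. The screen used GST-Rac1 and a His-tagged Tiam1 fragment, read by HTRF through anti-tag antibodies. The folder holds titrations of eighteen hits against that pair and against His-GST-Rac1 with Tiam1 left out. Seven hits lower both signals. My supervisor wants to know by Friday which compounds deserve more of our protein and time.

These signals arise whenever donor and acceptor antibodies sit close together. With His-GST-Rac1, they could share one molecule, but GST dimerises, so they could also sit on neighbours. A Rac1 ligand might disturb that arrangement. The mechanism is unproven, but it means I can't write off the seven by arguing from tag distances in a monomer. They could be the very binders we want.

What I lack is a well with the tags and no Rac1. I'll adjust His-GST-Rac1 to give the primary assay's signal, put His-GST at the same concentration, and repeat all three titrations with identical antibodies and buffer, watching the donor channel. All eighteen stay until then.

Anything suppressing His-GST near its primary potency goes. Any of the seven that spare it get thermophoresis against GST-free Rac1, with the hits flat in both controls for comparison.

On Friday I'll call them candidates only. There is little evidence on how often this pattern means binding, and unfolded or aggregated Rac1 could look the same. Native co-immunoprecipitation and cellular Rac1 activation come afterwards.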